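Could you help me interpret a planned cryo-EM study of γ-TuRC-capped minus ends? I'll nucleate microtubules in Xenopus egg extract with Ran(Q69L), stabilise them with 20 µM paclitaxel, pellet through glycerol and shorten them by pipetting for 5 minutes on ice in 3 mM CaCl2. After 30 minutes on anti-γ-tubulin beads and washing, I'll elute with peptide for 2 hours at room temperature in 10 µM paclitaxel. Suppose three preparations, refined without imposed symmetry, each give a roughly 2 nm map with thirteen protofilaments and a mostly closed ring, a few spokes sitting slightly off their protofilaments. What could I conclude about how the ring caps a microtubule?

The ring first nucleates a microtubule in extract, and paclitaxel then stabilises the lattice that has grown from it. After pelleting, the junction experiences five minutes of cold, calcium and pipetting, followed by at least two and a half hours of capture and elution. The question is whether it still has its original shape when frozen.

Shear could conceivably pull spokes away from their protofilaments. However, flow loads long microtubules most heavily along the shaft, where they break, and the force falls steeply as the fragments shorten. A cap about 30 nm across experiences little drag, and any elastic distortion relaxes long before freezing. To explain the map, pipetting would have to leave a lasting deformation at the same spokes in a large share of particles. Irregular damage would more probably detach caps or blur the density than produce the same resolved offsets in three preparations.

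Cold and calcium could also remove tubulin, which would not readily be replaced after washing. Yet paclitaxel strongly protects the lattice, and shortening should proceed mainly from exposed plus ends and breaks. Substantial erosion beside the cap should appear as weak or missing protofilament density, whereas all thirteen are present here. During the long elution, the junction remains in paclitaxel at room temperature, which favours its preservation. A preparation without the shortening step would test any residual effect, but damage is not the likeliest explanation.

The supported conclusion is that γ-TuRC can cap a thirteen-protofilament microtubule while mostly closed, without every spoke matching the lattice exactly. The junction therefore tolerates local mismatch and asymmetry. At roughly 2 nm, overall closure and displacements of whole spokes can be described, but individual contacts and very small shifts cannot. This conclusion applies to stabilised ends after nucleation, and does not establish whether closure preceded or followed microtubule assembly.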